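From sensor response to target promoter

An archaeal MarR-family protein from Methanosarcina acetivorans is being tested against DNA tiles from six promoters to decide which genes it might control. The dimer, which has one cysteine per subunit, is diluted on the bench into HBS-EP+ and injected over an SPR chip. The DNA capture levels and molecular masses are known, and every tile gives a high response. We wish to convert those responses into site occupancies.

Response tracks mass, so one dimer per tile gives Rmax = captured DNA response × (dimer mass/tile mass) × 0.78. If a fraction θ of tiles carries particles of n dimers, response/Rmax ≈ nθ.

Reading this as occupancy assumes n = 1. Yet each dimer has two cysteines, potentially allowing disulfide-linked chains, so even sparse nonspecific binding could look strong. Dilution, salt and competitor cannot shorten covalent chains.

Therefore, first pre-reduce the protein and repeat with fresh 1 mM DTT in running and dilution buffers. The chain model is inferred, but signals narrowing to a few tiles would implicate oxidation.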